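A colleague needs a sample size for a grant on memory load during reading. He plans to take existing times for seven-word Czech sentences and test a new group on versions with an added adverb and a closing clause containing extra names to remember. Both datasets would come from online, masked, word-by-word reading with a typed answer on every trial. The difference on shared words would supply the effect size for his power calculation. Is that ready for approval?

No, because it risks a badly undersized study. In online Czech tasks of this kind, groups reading lengthened sentences spend about a quarter less time on unchanged words, for reasons still unsettled. His calculation would count that gap as memory load.

He should first randomize concurrent readers to short or neutrally lengthened sentences and compare log times on shared words, without subtracting personal speeds. Unless the confidence interval excludes a meaningful gap, he should try equal-length conditions with a fresh, concurrent baseline first. Base the grant's sample size on the smallest worthwhile effect in the resulting design.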